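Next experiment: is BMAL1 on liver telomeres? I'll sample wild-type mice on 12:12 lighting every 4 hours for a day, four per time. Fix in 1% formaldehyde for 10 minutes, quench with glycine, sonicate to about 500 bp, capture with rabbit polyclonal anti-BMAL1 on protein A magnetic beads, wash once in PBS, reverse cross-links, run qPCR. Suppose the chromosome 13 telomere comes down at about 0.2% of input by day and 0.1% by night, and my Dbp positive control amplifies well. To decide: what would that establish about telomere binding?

Percent input measures how much of a sequence stays with the beads, whatever holds it there. Could the telomere signal be non-specific? Here it easily could. One PBS wash leaves much of the loosely adsorbed chromatin that detergent, high-salt and LiCl washes normally remove, and 0.1–0.2% of input is a plausible background under such mild conditions. A polyclonal antibody may also capture other proteins. I have no IgG, negative locus or knockout sample to measure either contribution.

The day–night difference doesn't rescue this. Background need not be constant, because liver protein content and chromatin state change across the day, potentially affecting cross-linking, shearing and carry-over. A twofold difference is only one qPCR cycle. Four mice per time could show that it is reproducible, but cannot identify its source. Good Dbp amplification shows that Dbp DNA was recovered, and even true enrichment there would not prove specificity at the telomere.

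I'll add stringent washes, matched rabbit IgG and an unbound locus at every time point, plus Bmal1-knockout liver at the apparent peak and trough. Real binding should exceed the IgG and negative-locus signals and fall to background in the knockout.

**As planned, the result would show only that more chromosome 13 telomeric DNA is recovered by day. It would establish neither that BMAL1 binds there nor that its binding is rhythmic.**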